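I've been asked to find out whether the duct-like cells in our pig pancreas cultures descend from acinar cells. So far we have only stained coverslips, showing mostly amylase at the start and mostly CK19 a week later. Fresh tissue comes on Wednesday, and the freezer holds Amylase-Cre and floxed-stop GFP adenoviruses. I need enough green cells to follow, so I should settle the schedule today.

An acinar cell turns green only if its Amylase promoter still works once the vectors arrive. Human acini rapidly silence that promoter at 37°C, whereas cold preserves their identity and still allows adenoviral transduction. Our usual night in the incubator could therefore waste my opportunity. I'll give fresh clusters both viruses, each at MOI 100, for a whole night at 4°C, then wash and culture at 37°C. This is untested in pig, so I'll also transduce some of the same preparation warm overnight and compare GFP-positive cells per nucleus after five warm days.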